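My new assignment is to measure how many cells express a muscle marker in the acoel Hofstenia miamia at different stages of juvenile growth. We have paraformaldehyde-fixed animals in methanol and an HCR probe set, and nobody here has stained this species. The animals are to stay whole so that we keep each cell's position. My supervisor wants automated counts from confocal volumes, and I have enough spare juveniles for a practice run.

Older juveniles are thicker, so weak interior staining could masquerade as a growth effect. Copying a proteinase K protocol may fall short, because in planarians it improves access while barely brightening cells. DEEP-Clear S1 improves both there, with nothing gained by combining them. I cannot assume that carries over to acoels, so my practice run will compare S1, digestion and no treatment.

After rehydrating and bleaching, I'll apply S1 for half an hour at 37°C and wash in 5× SSC with 0.1% Triton X-100. I'll prehybridize for 30 minutes and hybridize for two hours with 10 nM probes at 37°C. The four 30-minute probe washes will be at room temperature, which roughly triples planarian signal. Then I'll amplify overnight with 60 nM of each hairpin, wash, post-fix, quench, wash and mount in 80% glycerol. Scale S4 would erase the signal.

I'll judge by intensity against depth at identical settings and by hand counts in deep slices. Because cool washes sacrifice stringency, I also need no-probe animals and tissue known to lack the transcript.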